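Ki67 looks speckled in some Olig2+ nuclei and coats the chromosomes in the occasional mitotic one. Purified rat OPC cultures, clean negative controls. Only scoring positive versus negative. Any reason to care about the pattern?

No, both patterns are normal, and both count as positive. Ki67 moves around during the cell cycle:

- In interphase, it forms small speckles in early G1 and larger nucleolar foci later.
- In mitosis, it coats the chromosomes.

Just use a consistent threshold that catches faintly speckled nuclei, which mean nuclear intensity can miss. Olig2 can disperse into the cytoplasm during mitosis, so check that any automated mask keeps those cells.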